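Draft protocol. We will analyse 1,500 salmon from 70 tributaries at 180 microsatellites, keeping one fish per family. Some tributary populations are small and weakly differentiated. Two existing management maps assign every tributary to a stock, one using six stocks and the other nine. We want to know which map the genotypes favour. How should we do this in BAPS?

Comments. Most reviewers would worry about siblings masquerading as stocks, but keeping one fish per family deals with that.

A large sample with faint structure also raises the prospect of an answer that repeats only because its starting conditions do. In PCR sizing of long DNA repeats, for instance, remeasuring one product preserves chance peaks that a fresh reaction would move. In BAPS, a modest maximum K can start every search too coarsely to recover small populations.

That failure requires a search, and here both partitions are specified beforehand. Their scores are calculated analytically, with no initialization to influence them, so there is no ceiling to raise.

1. Encode each map as a partition of the same fish.
2. Calculate both log marginal likelihoods with identical loci and model.
3. Report exp(logML_A − logML_B) as the odds favouring map A over map B, given equal priors.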